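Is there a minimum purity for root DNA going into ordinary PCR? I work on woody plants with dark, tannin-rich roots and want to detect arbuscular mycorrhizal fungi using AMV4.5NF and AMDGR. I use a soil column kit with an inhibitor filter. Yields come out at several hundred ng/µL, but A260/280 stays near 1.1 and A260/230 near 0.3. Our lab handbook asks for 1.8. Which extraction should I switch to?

You may not need to switch, because no ratio cutoff reliably sorts these extracts. Root compounds can absorb strongly in the ultraviolet without stopping polymerase at working dilution. Extracts from a kit with inhibitor removal often remain usable at your values, while CTAB preps can look slightly purer and fail. Judge yours by how they were made and whether they amplify.

Dilute each by its reading divided by 20, so that 500 ng/µL means 25-fold. You will probably have less DNA than the nominal 20 ng/µL, but a short target present in many copies tolerates that. Use 2 µL in a 25 µL reaction. A distinct band near 300 bp with an empty no-template lane means you can keep the extract.

If nothing appears, try more and less template, and add amplifiable DNA to one reaction to see whether the extract suppresses it. Only then consider replacing it.

Support for this is narrow, mainly well-colonised coffee roots, so try a few of your own first. It does not extend to quantitative PCR, long amplicons or community sequencing.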